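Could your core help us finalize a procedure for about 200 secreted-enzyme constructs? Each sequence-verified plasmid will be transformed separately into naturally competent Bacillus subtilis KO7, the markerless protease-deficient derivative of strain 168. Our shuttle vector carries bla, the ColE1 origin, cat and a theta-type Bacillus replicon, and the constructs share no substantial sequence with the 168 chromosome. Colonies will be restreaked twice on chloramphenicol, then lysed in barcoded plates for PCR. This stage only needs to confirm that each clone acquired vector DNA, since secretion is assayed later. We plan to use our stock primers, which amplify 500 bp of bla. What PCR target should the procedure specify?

It helps to follow the plasmid from the transformation tube to the PCR well. Competent Bacillus cuts incoming DNA, takes in a single strand and rebuilds a circle from overlapping copies. This favours plasmid multimers, so it affects how many colonies you get, but the rebuilt circle normally contains the whole vector.

The next question is whether bla could be left behind. With an integration vector, a double crossover can put cat into the chromosome and discard the backbone, making a correct clone bla-negative. Your constructs have no substantial chromosomal homology and carry their own Bacillus replicon, so bla travels with cat. It does not have to confer resistance in Bacillus to serve as a template. Deletions during growth are possible, but theta replicons are generally structurally stable.

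Meanwhile, plasmid that never entered a cell is spread on the first plate, where it could contaminate a picked colony. Two restreaks dilute that DNA enormously, while chloramphenicol selects against cells that lose the vector. By lysis, essentially all the plasmid in the well should come from the clone itself.

Finally, consider what else could give the band. KO7 is markerless, and its native beta-lactamase gene is too different from the vector's bla to be a likely template. Traces of bla can occur in polymerase preparations or around the bench, but ordinary negative controls reveal these. A backbone band cannot identify the insert or show that it works, but this stage asks for neither.

Specify the 500 bp bla target with your stock primers, and include an untransformed KO7 lysate as the negative control on each plate. I am confident this will confirm vector acquisition in your twice-restreaked clones.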